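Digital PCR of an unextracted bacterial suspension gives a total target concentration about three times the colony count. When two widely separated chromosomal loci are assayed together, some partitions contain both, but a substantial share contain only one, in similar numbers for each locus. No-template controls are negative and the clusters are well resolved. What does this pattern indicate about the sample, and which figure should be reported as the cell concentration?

The pattern most likely indicates a mixture of intact cells and fragmented free DNA from cells that lysed in the culture or during setup. An intact cell carries both loci into one partition, whereas fragments distribute independently. Similar numbers of each single positive argue against one assay underperforming.

Report the linked concentration, corrected for chance co-occupancy and dilution, as the estimate of intact cells. Calculate it as the concentration of locus A plus that of locus B, minus the concentration obtained by scoring partitions positive for either, with all three Poisson corrected. The total includes free DNA and should be labelled as target copies per mL.

The linked figure may still exceed the colony count, because dead or non-culturable cells can retain their chromosomes. If viable, culturable cells are what matters, report CFU. Both methods count a clump or chain as one unit.

To confirm, assay a 0.2 µm filtrate alongside gently washed cells. The filtrate should contain mostly unlinked targets, about as many as the whole suspension, and washing should raise the linked fraction. DNase treatment is an alternative, provided it is removed or stopped without lysing the cells.

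If single positives persist, cells may be lysing in the diluent or reaction mix, making the linked figure an underestimate. PCR reagents can lyse fragile species such as gonococci, and hurrying only shortens the exposure. Dilute in isotonic, PCR-compatible medium and, if your chip accepts successive additions, load cells first, then mix, then oil, so both loci are confined before lysis. Otherwise, validate rapid premixing with a hold-time series. Either way, check against a microscopic count.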